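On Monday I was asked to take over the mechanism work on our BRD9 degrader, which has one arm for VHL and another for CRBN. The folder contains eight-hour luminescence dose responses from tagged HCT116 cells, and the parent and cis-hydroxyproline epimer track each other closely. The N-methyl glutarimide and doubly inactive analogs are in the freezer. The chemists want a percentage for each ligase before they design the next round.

It is tempting to give CRBN all the credit, but I would be assuming that both isomers reach the same concentration inside the cell. If the epimer accumulates better, its surviving arm could cover for a large missing VHL contribution. I have no percentage to offer yet.

First comes the experiment that matters most. I'll put the parent into matched wild-type, VHL-knockout and CRBN-knockout cells, so the chemistry stays constant. I want independent clones, because an odd clone could inflate a shift. Should editing stall, I can pretreat with 20 µM VH298 or pomalidomide, proving each block with the corresponding single-ligase degrader.

Second, I'll add the epimer to the VHL-knockout plate. Both isomers are restricted to CRBN there and ought to coincide. A stronger epimer would tell me that the curves in the folder are confounded.

Third, I need CRBN NanoBRET displacement in live and lysed cells, giving R = IC50(live)/IC50(lysed) for each isomer. Matching lysed values and a lower epimer R would suggest higher availability. I'll read on both sides of eight hours, as the gap can grow. This is an indirect measure with little precedent behind it, so I won't presume the direction.

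Fourth, I'll collect parent time courses and fit the fraction remaining at each dose to F(t) = 1 − Dmax × (1 − exp(−λt)). Plotting λ against concentration, without the hook-effect doses, gives the plateau λmax. If the two knockout plateaus add up to the wild-type one, VHL's share is roughly λmax(CRBN knockout)/λmax(wild type), and CRBN gets the remainder. Otherwise I'll report the shifts without percentages. Unchanged rate and potency after VHL loss would mean no detectable benefit in this line.

Finally, I need BRD9 to stay put with the epimer in CRBN knockouts, the N-methyl analog in VHL knockouts, and the doubly inactive analog everywhere. I'll measure protein throughout, since BRD9 inhibition alone could affect growth.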